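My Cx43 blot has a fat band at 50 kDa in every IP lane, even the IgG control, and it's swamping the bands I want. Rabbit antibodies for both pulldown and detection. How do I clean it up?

That band is almost certainly the heavy chain of your rabbit IP antibody, which the anti-rabbit secondary detects just above Cx43. The easiest fix is a conformation-specific secondary such as TrueBlot or VeriBlot, starting around 1:1,000 for TrueBlot. These prefer native IgG, so reduce and denature the sample thoroughly with fresh DTT (50 to 100 mM).

If that isn't enough, there are good alternatives:

- Detect with a mouse anti-Cx43 and a secondary cross-adsorbed against rabbit IgG. This is often cleanest, but check that the clone recognises the phosphoforms you want.
- Use a light-chain-specific anti-rabbit secondary, which works well unless you also need fragments near 25 kDa.
- Detect with directly HRP-conjugated anti-Cx43, which removes the secondary altogether.
- Crosslink the antibody to the beads with BS3 or DMP, then elute in 0.1 M glycine at pH 2.5 and neutralise. This is best if the sheer mass of IgG distorts your bands.

To confirm the cause, probe a spare IP lane with your current secondary alone, and the band should still appear. Next time, use only 1 to 2 µg of antibody per IP and run a 10% gel further to separate heavy chain from Cx43 at roughly 41 to 46 kDa. Include an input lane, with an empty lane between it and the IPs.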